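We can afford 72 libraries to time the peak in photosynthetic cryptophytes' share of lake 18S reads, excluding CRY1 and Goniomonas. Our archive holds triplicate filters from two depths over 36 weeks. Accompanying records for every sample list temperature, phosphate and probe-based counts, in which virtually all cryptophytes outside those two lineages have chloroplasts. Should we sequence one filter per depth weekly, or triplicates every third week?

Either schedule relies on a taxonomic filter to isolate a way of life, and such filters fail when an unrecognised population shares the retained names. Among cryptophytes, aplastidic cells can apparently sit within photosynthetic genera and create misleading peaks, which denser sequencing would merely draw more sharply. But those cells must be present in quantity to do it. Your counts cover the same water throughout the season and show that they are rare, so the ordinary filter will serve.

Sequence weekly, since three-week gaps could miss a short bloom altogether. Thirty-six dates at two depths use exactly your 72 libraries. Randomise dates across extraction batches, exclude the two lineages as intended, and plot relative abundance separately for each depth.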